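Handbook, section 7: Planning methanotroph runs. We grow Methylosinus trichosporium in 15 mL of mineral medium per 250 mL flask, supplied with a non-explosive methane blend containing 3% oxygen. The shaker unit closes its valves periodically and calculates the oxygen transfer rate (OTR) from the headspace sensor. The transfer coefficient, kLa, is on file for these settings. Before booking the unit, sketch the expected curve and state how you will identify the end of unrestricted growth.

A hasty sketch shows an exponential ending in a sharp corner, which overstates how long growth stays unrestricted.

1. Calculate the ceiling as kLa × C*, using oxygen solubility under the 3% feed, because capacity scales with oxygen pressure.
2. Draw a shoulder approaching it over several hours. Scarce headspace oxygen falls during closures and as respiration increases, shrinking the driving force. This probably contributes to the rounding, though it is unproven, so inspect the raw trace.
3. Mark where ln(OTR) stops being linear in time, because the plateau comes hours after growth first slows.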